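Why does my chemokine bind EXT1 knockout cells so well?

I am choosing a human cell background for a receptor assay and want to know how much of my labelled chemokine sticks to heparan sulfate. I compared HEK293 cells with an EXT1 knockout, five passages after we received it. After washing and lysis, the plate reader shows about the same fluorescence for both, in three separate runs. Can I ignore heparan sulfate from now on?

Best answer: Not until you know what is in the knockout flask. Even a young deficient stock can contain cells that make heparan sulfate (HS), and they can dominate within weeks. The evidence comes from CHO cells and is too thin to say how often this happens, so test yours.

A lysate averages all the cells. If a fraction f binds like the parent, you see only (1 − f) times the true difference in means. With nine cells in ten positive, a tenth remains, however often you repeat the run.

1. Stain both lines with the anti-HS antibody 10E4 at the passage used for binding. Give trypsinised cells about an hour in medium first, and include a viability dye and a secondary-only control. Look for positive cells in the knockout's flow cytometry histogram and estimate f. This step matters most.

2. If the culture is mixed, plate 0.5–1 cell per well, confirm single colonies under the microscope and stain about twenty clones. Keep a negative clone and a positive sibling.

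3. Freeze both early, and restain whenever you run an experiment.

4. Bind the chemokine on ice and read it by flow cytometry. Subtract each clone's unstained median, then subtract the negative clone's value from the positive clone's. This estimates the HS-dependent binding.

5. Add soluble heparin or HS together with the chemokine, starting at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparator. Selective inhibition supports recognition of sulfated glycosaminoglycans, although a weak binder may show no clear inhibition.

Call any binding left on the negative clone HS-independent, since it could involve chondroitin sulfate or other surface molecules.

If step 1 shows a uniformly negative knockout and a positive parent, and you have excluded assay background, your result supports HS independence under these conditions. Until then, it is inconclusive.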